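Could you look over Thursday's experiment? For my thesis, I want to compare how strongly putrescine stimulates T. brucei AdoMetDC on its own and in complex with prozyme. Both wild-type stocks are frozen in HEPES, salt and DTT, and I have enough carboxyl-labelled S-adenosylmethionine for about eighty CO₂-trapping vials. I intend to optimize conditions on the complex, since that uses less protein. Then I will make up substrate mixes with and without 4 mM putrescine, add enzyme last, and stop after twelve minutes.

Incubate each protein for two hours at 37°C, both with and without putrescine, and make substrate your last addition. Stimulation of this enzyme apparently builds slowly despite the millimolar concentration, for reasons that remain unproven. If you add enzyme last, your twelve minutes could be over well before it is fully active, and the two forms would look more alike than they are.

Also, work out the timing on the lone enzyme. You can expect around 20-fold stimulation there, whereas the complex gains only about a fifth, which is too little to reveal a delay.

On Thursday, make a buffer of 50 mM HEPES, pH 7.2, with 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Bring the lone enzyme to 20–40 µM and the complex to about 50 nM. Divide each between two sets of vials, supplementing one set with 4 mM putrescine and the other with an equal volume of buffer. Close them all and give them the same two warm hours.

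Next, start each vial with a small volume of prewarmed label, including putrescine where needed to keep it at 4 mM. Seal it straight away with the trap inside, and inject acid before product formation stops being linear. After subtracting blanks, calculate stimulation as the rate with putrescine over the rate without.

Set aside some vials to test the timing beforehand, because two hours is only a reported working condition. Warm both sets of lone enzyme for 0, 30, 60, 120 or 180 minutes and then assay briefly. For an exponential rise from v₀ to a plateau v∞ over warming time t, fit v(t) = v∞ − (v∞ − v₀)exp(−kt). A wait of 3/k gets you 95% of the gain. The buffer-only rate should hold steady, and any drop would make your ratio misleadingly large.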